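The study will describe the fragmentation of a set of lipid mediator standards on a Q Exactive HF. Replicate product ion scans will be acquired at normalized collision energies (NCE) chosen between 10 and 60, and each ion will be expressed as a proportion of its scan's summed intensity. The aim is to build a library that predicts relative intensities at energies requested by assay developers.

A library fitted across the entire range could predict changes at low energy that the instrument never produces. These compounds often give constant spectra below roughly NCE 18, which smooth models can fit poorly.

Because that boundary is not confirmed for every mediator, we will first compare replicates at 10, 18 and 20. Lower settings will be added only if 10 and 18 differ beyond scatter. If all three agree, the search will move upward. One setting will be retained inside each plateau, with steps of two units just above its edge and wider steps thereafter.

Each ion will be fitted with a shifted, scaled log-normal curve, excluding data below the edge. Fits will require five or more distinct energies, of which the plateau may contribute only one. Residuals will be examined for trends at both ends.

Every library entry will state its edge and return predictions solely above it. The measured plateau spectrum will be stored separately. Where a fragment already exceeds the precursor in that spectrum, the crossover will be listed as unresolved.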